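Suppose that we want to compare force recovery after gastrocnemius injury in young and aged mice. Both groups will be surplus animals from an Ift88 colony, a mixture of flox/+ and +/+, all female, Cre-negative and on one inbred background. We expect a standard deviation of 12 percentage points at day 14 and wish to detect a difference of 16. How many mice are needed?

The young reference group mixes genotypes, and a reference that is already partly impaired narrows the gap being measured. DNA damage assays suffer similarly when the repair inhibitors added to reveal damage raise it in the controls. In muscle stem cells, deleting one Ift88 allele can reduce ciliation and regeneration, so young conditional heterozygotes could make ageing look milder.

That requires the floxed allele to be cut out, however, and these mice have no recombinase. Every one retains two working copies, so the genotypes can be pooled and the ordinary calculation applies. For 80% power at 5% significance, n ≈ 16 × (12/16)², or about nine mice of each age.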